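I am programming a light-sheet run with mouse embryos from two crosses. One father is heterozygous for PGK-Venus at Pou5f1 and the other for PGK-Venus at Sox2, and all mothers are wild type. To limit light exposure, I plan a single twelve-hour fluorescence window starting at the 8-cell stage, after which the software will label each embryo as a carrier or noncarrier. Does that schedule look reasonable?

Give each line its own window, because a PGK reporter's onset can follow strong zygotic expression of its host gene. Image the Pou5f1 line from eight cells through the morula stage, and the Sox2 line through blastocyst expansion to about day 4.5. The expected positive fraction is 0.5 × d, where d is the fraction of carriers detectable, so your shared window could label nearly every Sox2 carrier negative. These timings rest on limited, qualitative evidence. Genotype individually tracked embryos, then let the software make calls only once carriers separate cleanly.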